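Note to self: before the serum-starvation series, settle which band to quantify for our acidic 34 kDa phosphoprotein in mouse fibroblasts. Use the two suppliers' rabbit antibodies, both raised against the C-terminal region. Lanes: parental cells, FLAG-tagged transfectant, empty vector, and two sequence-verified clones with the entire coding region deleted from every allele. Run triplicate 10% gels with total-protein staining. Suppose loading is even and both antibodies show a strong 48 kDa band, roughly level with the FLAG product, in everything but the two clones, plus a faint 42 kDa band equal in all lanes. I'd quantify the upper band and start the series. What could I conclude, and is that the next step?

The awkward feature is a 34 kDa protein running at 48 kDa, while a fainter band sits nearer the prediction. How much should size count? Reading mass from a ladder assumes that the protein binds SDS and unfolds much as the standards do. Acidic proteins often bind less SDS and migrate slowly, and phosphorylation can retard them further. A discrepancy this large is plausible here, so proximity to 34 kDa is weak evidence.

The deletions are much stronger evidence. With the entire coding region gone from every allele, no truncated product or alternative isoform can survive to carry the epitope. The 42 kDa band persists undiminished in those clones, so it is a cross-reacting protein. The 48 kDa band disappears in both, and even total-protein staining rules out underloading as the explanation.

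Could both antibodies be making the same mistake? They target the same region and might share a cross-reaction, as the lower band suggests, so their agreement alone would prove little. But the upper band's identity does not rest on that agreement. Two clones make a clonal accident unlikely, and the FLAG product running at about the same position argues against an unrelated protein that merely depends on the gene for its expression. The small tag should shift it only slightly, and the empty vector accounts for transfection effects.

Would the lower band interfere with measurement? It is faint, and six kilodaltons is a workable separation on a 10% gel, so it can be left outside the quantification box. Mass spectrometry or phosphatase treatment might help explain the slow migration, but neither would change which band to measure.

If the blots look as described, you can conclude with high confidence that the 48 kDa band is your protein and the 42 kDa band is nonspecific. You could not conclude that phosphorylation causes the shift, or treat band intensity as a measure of phosphorylation. Quantify the upper band against total protein and start the serum-starvation series.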